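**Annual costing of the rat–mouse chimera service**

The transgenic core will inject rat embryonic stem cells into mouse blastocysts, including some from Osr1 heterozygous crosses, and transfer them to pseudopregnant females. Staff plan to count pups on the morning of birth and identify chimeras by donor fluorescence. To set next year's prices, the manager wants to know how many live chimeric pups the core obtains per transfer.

Counts at birth can mislead when the question is whether rat cells can build a missing kidney. Osr1 nulls need more than about 30–40% tail chimerism for rescue, and heavily chimeric embryos do not survive beyond E14.5, so that question calls for dissection at E13.5. Pricing depends on live output, however, and an embryo lost during gestation properly counts as a failure.

1. Log every transfer with its donor line, host cross and number of embryos. This fixes the denominator before the outcome is known.
2. Check cages early on the due date, because mothers may eat pups that die after delivery.
3. Count live pups and examine each for fluorescence. List stillborn and non-chimeric pups separately, since neither is the product being priced.
4. Enter zero for recipients that deliver no live chimeras. Omitting them would make the service look cheaper than it is.
5. Divide total live chimeric pups by total transfers for each donor line and cross, as yields may differ between them.

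Set the prices from these birth counts, and let all the pregnancies run to term.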